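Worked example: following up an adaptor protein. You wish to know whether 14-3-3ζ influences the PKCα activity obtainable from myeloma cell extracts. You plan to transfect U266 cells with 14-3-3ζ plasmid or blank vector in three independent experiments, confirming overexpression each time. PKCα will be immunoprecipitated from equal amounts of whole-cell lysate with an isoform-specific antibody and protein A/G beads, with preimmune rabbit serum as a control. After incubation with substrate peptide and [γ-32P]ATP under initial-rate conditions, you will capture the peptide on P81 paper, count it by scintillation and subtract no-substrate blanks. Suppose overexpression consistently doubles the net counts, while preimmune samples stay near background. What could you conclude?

Let's work back from the counts. Our blanks and preimmune samples show that the signal depends on both peptide and antibody, but they don't tell us how much PKCα is on the beads. Could we simply have recovered twice as much? Handling variation is unlikely to favour overexpression twofold in three independent experiments with equal lysate. If 14-3-3ζ instead increases the amount of recoverable PKCα, that is a real effect on obtainable activity, which is what we asked about. It would mislead us only if we claimed that each molecule was more active.

We might also wonder whether the adaptor brings another kinase down with PKCα, which preimmune serum would miss. That passenger would have to survive washing and phosphorylate our peptide about as fast as all the directly captured PKCα does. This is possible, but it is the less likely reading.

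So we can conclude that 14-3-3ζ overexpression roughly doubles the immunoprecipitable PKCα activity per amount of U266 lysate. We haven't established whether that reflects more enzyme or more activity per molecule, which blotting the precipitates for PKCα would distinguish, nor have we shown direct binding or greater activity in intact cells.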